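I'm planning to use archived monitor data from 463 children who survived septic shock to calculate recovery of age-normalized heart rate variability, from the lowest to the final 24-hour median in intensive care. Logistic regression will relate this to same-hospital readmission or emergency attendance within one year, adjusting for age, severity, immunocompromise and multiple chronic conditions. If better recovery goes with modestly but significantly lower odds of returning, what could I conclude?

Your adjustments cover the most obvious reasons why a child might both recover variability poorly and return to hospital, so a remaining association would suggest that the monitor data carry information beyond those factors.

A year is long enough to collect visits unrelated to the sepsis, such as fractures and routine viral illnesses, so could the window itself produce the result? For that to happen, those visits would have to be concentrated among children with poor recovery even after accounting for age, immunocompromise and chronic illness. Visits that occur regardless of recovery add noise and generally pull the odds ratio toward one. They could help explain why the effect is modest, but they are an unlikely explanation for its existence. Every child has the same window, and vulnerability after septic shock can last many months, so one year is a reasonable choice.

Report the adjusted odds ratio and confidence interval for an interpretable increment, such as one standard deviation of recovery.

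You could conclude that, among children surviving septic shock, greater recovery of heart rate variability in intensive care is associated with modestly lower odds of readmission or emergency attendance at the same hospital within a year, independently of the factors you adjusted for. That is consistent with incomplete autonomic recovery marking lingering vulnerability, and it makes the measure a candidate prognostic marker worth validating in another cohort.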